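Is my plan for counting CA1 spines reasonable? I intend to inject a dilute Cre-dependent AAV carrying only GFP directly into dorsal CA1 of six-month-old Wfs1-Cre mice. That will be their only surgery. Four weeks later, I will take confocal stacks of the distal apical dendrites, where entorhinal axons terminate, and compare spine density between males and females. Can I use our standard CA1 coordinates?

The usual approach is to take standard coordinates and let Cre select the cells, and its weakness is that a driver does not always confine a cargo to the pathway you expect. That matters when Cre-dependent P301L tau is injected into the medial entorhinal cortex of this line. There, DV −3.7 mm sends tau to the dentate gyrus, whereas DV −3.3 favors CA1 and largely spares the dentate.

Your vector, though, carries only GFP and goes straight into CA1. You are filling the cells you will image, with no entorhinal injection and no tau to trace, so that depth choice has no bearing on your experiment. CA1 pyramidal neurons express Cre in these mice, and direct expression in them is just what you want.

1. Inject at your established CA1 coordinates, delivering slowly and pausing before withdrawal to limit backflow.
2. Check in the first animals that the dilution leaves individual dendrites well separated. Dilute further if branches overlap too much to trace.
3. Perfuse at four weeks, and fix and section all brains in the same way.
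4. Confirm that the labeled cell bodies lie in the CA1 pyramidal layer, and follow their apical dendrites into stratum lacunosum-moleculare.
5. Collect stacks with a high numerical aperture objective, keeping the voxel size and the rules for choosing branches constant.
6. Count spines per unit length while blind to sex. Treat the mouse as the experimental unit, because branches from one animal are not independent.

There is no need to pilot entorhinal depths or to separate transferred protein from locally made protein. Go ahead with your standard CA1 coordinates.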